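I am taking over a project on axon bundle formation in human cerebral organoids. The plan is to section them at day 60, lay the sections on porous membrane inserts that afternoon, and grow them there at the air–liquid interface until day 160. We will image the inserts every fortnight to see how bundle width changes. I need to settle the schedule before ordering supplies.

We would be cutting a hundred days before the last measurement, so I should think about where the slices spend that time. Early cutting causes trouble when slices are stored afloat and later asked to attach to coated glass. After days or weeks of floating, they fail to stick. For that job, I would keep the organoids whole and cut on plating day, dead core and all.

Our sections go onto their membranes the afternoon they are cut, and they stay there. They attach while fresh and never spend days floating. Even the imaging is done on the inserts, so there is no second surface for them to grip. The problem has no opportunity to arise.

Waiting would actually cost us. Whole organoids often have necrotic cores beyond about 100 days, and unguided ones generally have more necrosis than cortical ones. Thin tissue gets more oxygen and nutrients, which is what a long culture needs. We would also miss the early bundles.

So the work goes as follows:

1. I will have the inserts and medium ready before cutting, so that every section has somewhere to go.
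2. At day 60, I will embed the organoids and section them on the vibratome.
3. That afternoon, I will lay each section flat on its membrane and remove excess liquid from above it.
4. I will keep medium beneath the membrane and change it regularly, without flooding the tissue or letting it dry out.
5. Every fortnight, I will image each section on its own insert with the same settings and measure bundle widths, recording which organoid it came from.
6. At day 160, I will take the final images and plot width against age for each section.

There is no storage interval to test and no reason to postpone the cutting. I am keeping day 60 and ordering the inserts.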